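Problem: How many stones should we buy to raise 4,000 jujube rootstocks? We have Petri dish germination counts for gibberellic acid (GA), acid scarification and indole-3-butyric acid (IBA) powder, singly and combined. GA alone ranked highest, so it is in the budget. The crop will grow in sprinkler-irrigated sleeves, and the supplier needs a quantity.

Remedy: Base the order on emergence in the sleeves. The dish figure could leave you several times short. With stony seed, GA alone can fail in draining soil while a combination that lost in dishes succeeds, possibly because watering removes GA before enough crosses an intact stone. Evidence for this reversal is limited to one species, so check a sample lot.

1. Calibrate acid time for jujube.
2. Assign about 70 stones each to no treatment, each single treatment, acid plus GA, and all three.
3. Where combined, scarify, neutralize, wash and dry first. Then soak in GA, drain, dry and dust with IBA.
4. Sow with your usual mix and watering, and count for at least two months.
5. Compare live seedlings per stone with a binomial model, and budget for the best treatment.

Stones needed equal 4,000 divided by that treatment's proportion of live seedlings. Use its lower confidence limit for a safety margin, and allow for later culling. Keep acid and IBA in the budget until the counts are in.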